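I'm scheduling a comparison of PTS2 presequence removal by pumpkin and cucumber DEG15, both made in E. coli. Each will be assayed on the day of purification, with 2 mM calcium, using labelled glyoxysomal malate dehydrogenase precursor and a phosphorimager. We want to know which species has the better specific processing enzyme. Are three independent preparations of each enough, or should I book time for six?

Decay in storage would be the usual concern, but your same-day assays avoid storage. What affects the schedule more is that every replicate uses one easily cut substrate. When a junction yields to selective and unselective enzymes alike, repetition only sharpens a number that cannot tell them apart.

Malate dehydrogenase precursor is trimmed to mature size even by an unrelated protease, and by bacterially made Arabidopsis DEG15 that has no detectable specific activity. I suspect that your enzymes could do likewise, in which case your winner might just be the stronger general protease.

Cleavage of this precursor in vitro doesn't establish PTS2 processing, so book a pilot before any replicates. Test one fresh preparation of each on thiolase and glyoxysomal citrate synthase precursors at 30°C, for three hours and overnight, beside buffer-only and inactive-enzyme controls. Replicate only if both precursors give discrete mature products that the controls lack. Leave time for a change of approach, because the bacterially made Arabidopsis enzyme can fail even with calcium and calmodulin.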